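Anyone scoring fly meals by gut colour would assume that a colourless fly hasn't eaten. But mix papaverine with the blue dye indigo carmine, and the blue becomes harder to see over time. Nobody knows why. Avoidance is exaggerated, because the treatment has tampered with the evidence by which we judge it. Now let's take that thought to a patch rig.

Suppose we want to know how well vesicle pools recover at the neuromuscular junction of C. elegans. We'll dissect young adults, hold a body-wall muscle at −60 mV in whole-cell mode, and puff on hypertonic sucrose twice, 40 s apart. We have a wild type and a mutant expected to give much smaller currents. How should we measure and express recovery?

Our evidence is current, and it must cross the access resistance just as the colour had to survive in the food. The mechanisms differ, but again the treatment can intervene. In cultured hippocampal neurons, sucrose can about double that resistance by the second pulse. If worm muscle behaves likewise, we'll understate recovery, especially in the wild type with its larger currents, and might miss a mutant defect.

That is a suspicion, so we test it. A tenth of a second before each puff, step down by 5 mV and calculate resistance from the capacitive peak. Multiply by the response current to get the voltage error. If this is tiny beside the driving force, the concern is minor. Otherwise, use series resistance compensation where stable. Report both resistances for each strain, and express the charge ratios as relative recovery, comparing strains only once the remaining voltage errors are small or matched, since even an equal rise costs the larger current more.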